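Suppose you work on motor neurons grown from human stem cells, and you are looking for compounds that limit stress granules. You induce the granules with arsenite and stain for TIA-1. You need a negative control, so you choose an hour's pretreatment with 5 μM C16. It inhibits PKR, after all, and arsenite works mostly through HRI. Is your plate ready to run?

It isn't, because your negative control could become your best hit. That pretreatment can remove nearly all granules while leaving eIF2α phosphorylation untouched. Knowing the stressor's kinase would never tell you so. C16 shares with actinomycin D the ability to push HuR and TIA-1 into the cytoplasm, and the working idea is that the arriving proteins soak up mRNA that would otherwise aggregate.

That idea rests on a correlation in rat kidney cells, so you have to ask your neurons directly. Add a HuR stain for every compound, both alone and with arsenite. Take the nuclear mean over the cytoplasmic mean, cell by cell. If it drops below your solvent wells, HuR has moved.

Change your granule marker too, since TIA-1's background can shift. Use native YB-1, subtract nearby cytoplasmic brightness from mean granule brightness, and multiply by total granule area. Graph that against the HuR ratio at several doses and times, and check phospho-eIF2α. When a hit moves HuR, knock down its supposed target before giving that target any credit.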